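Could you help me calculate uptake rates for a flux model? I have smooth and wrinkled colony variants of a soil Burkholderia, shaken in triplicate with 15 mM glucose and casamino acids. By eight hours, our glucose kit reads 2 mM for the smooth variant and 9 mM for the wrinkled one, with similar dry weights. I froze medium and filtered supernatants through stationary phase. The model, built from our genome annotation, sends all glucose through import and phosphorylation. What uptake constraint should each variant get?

Measure gluconate in those frozen samples before setting either constraint. Aerated Burkholderia can oxidize glucose to extracellular gluconate, which keeps all six carbons but is invisible to your kit. Very different glucose losses with similar biomass are a reason to suspect this.

Your annotation cannot settle the matter. Even with no glucose dehydrogenase assigned, roughly a third to nine tenths of the glucose can accumulate as gluconate, depending on the variant, and be used only later. That range rests on narrow evidence, so you need your own measurements.

1. Thaw the uninoculated medium and the whole series. If sampling was sparse around glucose depletion, repeat with closer intervals, since the variants may peak at different times.
2. Quantify glucose and gluconate in the same samples, using separate enzymatic assays or proton NMR with an internal standard. Check for 2-ketogluconate too.
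3. For each flask, calculate S = glucose + gluconate + any 2-ketogluconate, in mM. Net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L. If your smooth sample held 10 mM gluconate, for instance, consumption would be 18 mmol carbon/L, whereas glucose alone implies 78.
4. Plot each compound and S against growth. Use the variation among triplicates to decide when S starts falling.
5. Over an interval of steady growth, divide the fall in S by the area under the curve of dry weight, in g/L, against hours. This gives your net sugar uptake constraint in mmol per gram per hour.
6. Check that the carbon removed, including amino acids, can support the biomass, allowing for respiration and secretion. Amino acids may fuel early growth while S barely moves.

If oxidation products appear, let the model release and reuse them, remembering that concentrations reveal only net exchange. If they stay negligible throughout growth, rates from your kit are reasonable. Until you know, those rates are only upper bounds.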